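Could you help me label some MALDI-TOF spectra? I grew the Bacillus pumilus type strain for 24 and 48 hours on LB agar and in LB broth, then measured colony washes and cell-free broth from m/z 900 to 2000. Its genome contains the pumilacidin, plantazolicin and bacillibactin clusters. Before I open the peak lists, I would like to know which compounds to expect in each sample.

Labels copied from the genome would put pumilacidin in your table, yet this type strain can show none despite carrying the cluster. Assign only what its own spectra support.

In the colony washes, expect plantazolicin near m/z 1336.5. In the broth, look for the sodium and potassium adducts of bacillibactin at 905.4 and 921.4. Your scan misses the protonated ion at 883.4, so reacquire over 800–3500.

To settle the pumilacidin question, grow a confirmed producer beside your strain on LB, tryptic soy and glucose–glutamate media, sampling between 8 and 72 hours. Wash the cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, and search those washes for peaks 14 Da apart around 1050–1150. Pumilacidins stay mainly on cells, so negative broth says little. Check assignments against medium blanks, adducts and fragment spectra.

If only the producer shows the series, confirm your strain by protein fingerprinting. Provided every medium, time and fraction is negative, report pumilacidin as not detected under those conditions. Trace production remains possible.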